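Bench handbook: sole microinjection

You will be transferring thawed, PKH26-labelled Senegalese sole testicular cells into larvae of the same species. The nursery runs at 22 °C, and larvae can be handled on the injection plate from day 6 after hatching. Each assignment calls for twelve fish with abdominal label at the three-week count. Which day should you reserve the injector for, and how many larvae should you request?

The detail that sets your date is the 22 °C nursery, where metamorphosis starts about 10 days after hatching.

1. Reserve day 10. Although day-6 larvae are injectable, they give less than half as many positives.
2. Look for the start of metamorphosis, at about 5.2 mm, and inject then. Delaying to day 16 or 20 also cuts incorporation by more than half.
3. Request about sixty larvae. Roughly a quarter should carry label after three weeks, so five per positive leaves a margin.
4. Inject all sixty in that session, so that they share the best stage.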